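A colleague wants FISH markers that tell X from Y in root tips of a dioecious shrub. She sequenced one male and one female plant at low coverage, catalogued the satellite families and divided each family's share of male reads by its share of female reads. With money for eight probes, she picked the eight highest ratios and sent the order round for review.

I would change half of this order. Give at least four places to highly and moderately abundant tandem families, whatever their ratios. Autosomal copies can hide a large Y block, and equal amounts can sit at different positions on X and Y. Conversely, her top ratio could reflect an autosomal cluster that varies between plants, even if the excess spans megabases. For the other places, take the most abundant biased families first, but keep rare ones with at least twofold male enrichment or no female reads, since these may mark Y alone.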